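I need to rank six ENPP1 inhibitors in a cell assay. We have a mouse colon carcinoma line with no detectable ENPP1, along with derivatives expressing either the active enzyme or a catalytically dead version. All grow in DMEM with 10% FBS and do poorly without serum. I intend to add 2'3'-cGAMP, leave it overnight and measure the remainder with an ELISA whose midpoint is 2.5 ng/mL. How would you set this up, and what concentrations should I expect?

Run the assay in 10% charcoal-stripped FBS, and expect most of the cGAMP to survive wherever the cells provide no active ENPP1. Your usual serum contains soluble ENPP1, which would consume the substrate even over the parental line. Although stripping is intended to remove small lipophilic compounds, stripped serum can also be devoid of this hydrolytic activity. Your cells therefore stay fed while their own enzyme determines the result.

1. Rinse off the growth medium thoroughly and replace it with stripped-serum medium. Include all three lines and some wells with medium alone.

2. Give the active-enzyme cells a dilution series of each compound, match the vehicle in all other wells, and wait 30 minutes.

3. Add cGAMP to 100 ng/mL, about 150 nM. Withdraw a baseline sample straight away and another at 20 hours.

4. Dilute by the expected concentration over the assay midpoint. Baseline, medium-only, parental, dead-enzyme and fully inhibited samples should all be near 100 ng/mL, so use 1:40. Treating them as mostly degraded could overload the ELISA tenfold or more. Test the remaining active-enzyme samples at both 1:40 and 1:4.

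5. Express recovery, R, as the final concentration over baseline. Cell-dependent loss is 1 − R(cells)/R(medium alone).

6. Plot that loss against inhibitor concentration, and rank the compounds by the concentration that halves the loss seen with vehicle.

Look at the controls before trusting the ranking. Poor recovery in medium alone casts doubt on the serum lot. Loss over parental or dead-enzyme cells, with stable medium-only wells, suggests leftover growth serum, so improve the wash and see whether an ENPP1 inhibitor prevents it.

Support for this approach is limited to one commercial serum product, and the reason its activity is missing is unknown. Test each new lot overnight without cells before committing your compounds.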